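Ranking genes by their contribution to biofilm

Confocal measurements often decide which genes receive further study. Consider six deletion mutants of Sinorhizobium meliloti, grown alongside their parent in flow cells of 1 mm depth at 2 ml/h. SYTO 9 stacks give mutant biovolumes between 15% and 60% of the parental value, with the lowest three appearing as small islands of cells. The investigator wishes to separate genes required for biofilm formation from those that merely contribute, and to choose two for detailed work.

The ranking must rest on attached biomass. Such slow flow can leave settled cells and loose aggregates on the glass, and SYTO 9 stains them whether living or dead. A mutant that cannot attach may therefore outrank one that builds a little true biofilm. Replication preserves this error, and no standard correction exists.

Repeat the comparison with a final flush. Using spare parental channels, increase the flow until drifting stops and retained biomass levels off, with established structures undamaged. Apply this rate and duration to every strain in complete medium at growth temperature, observing the same fields by transmitted light before and after. Restore the growth flow, add SYTO 9 and propidium iodide, and rank by retained biomass, noting membrane damage and filaments.

A gene is a candidate requirement under these conditions if its mutant leaves essentially nothing attached and viable. Persistent living islands indicate a partial defect. Before choosing, verify planktonic growth and restoration of flush-resistant biofilm by complementation. Since fragile biofilm may also wash off, keep the earlier images.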